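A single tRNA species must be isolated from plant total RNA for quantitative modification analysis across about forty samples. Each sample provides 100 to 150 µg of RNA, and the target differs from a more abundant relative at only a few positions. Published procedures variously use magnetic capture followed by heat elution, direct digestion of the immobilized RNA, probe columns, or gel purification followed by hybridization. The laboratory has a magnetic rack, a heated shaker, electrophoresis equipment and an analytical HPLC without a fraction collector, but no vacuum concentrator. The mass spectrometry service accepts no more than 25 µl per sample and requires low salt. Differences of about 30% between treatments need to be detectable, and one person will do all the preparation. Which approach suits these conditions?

I would use magnetic capture followed by heat elution. It handles batches of eight to twelve, allows stringent washing and gives a small, low-salt sample without concentration.

Design a biotinylated probe of about 20 to 25 nucleotides with the differences central, avoiding modifications that block pairing, and add an unlabelled competitor complementary to the relative. Start with 100 µg RNA, 50 pmol probe, 250 pmol competitor and about 0.25 mg beads, checking their capacity. Denature briefly and hybridize in 6× SSC, then wash in 0.5× SSC, testing 40 to 55 °C for selectivity.

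Rinse with cold ammonium acetate, remove every droplet, and elute in 15 µl water at 75 °C for three minutes, separating while hot. Digest with nuclease P1 and phosphatase in dilute volatile buffer, staying within 25 µl, and normalize modifications to canonical nucleosides.

First run five replicates of pooled RNA, aiming for a CV near 10%, and check purity by distinguishing RNase T1 fragments, because nucleosides cannot reveal their source. Randomize treatments across batches, with about five biological replicates each.

If the relative persists, capture twice. Gel purification helps with rRNA fragments but rarely separates close relatives. On-bead digestion is better if elution is poor, at the cost of more background. In that case use just enough beads to bind the probe, since a surplus can lower recovery from a small digest. Probe columns suit milligram inputs.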